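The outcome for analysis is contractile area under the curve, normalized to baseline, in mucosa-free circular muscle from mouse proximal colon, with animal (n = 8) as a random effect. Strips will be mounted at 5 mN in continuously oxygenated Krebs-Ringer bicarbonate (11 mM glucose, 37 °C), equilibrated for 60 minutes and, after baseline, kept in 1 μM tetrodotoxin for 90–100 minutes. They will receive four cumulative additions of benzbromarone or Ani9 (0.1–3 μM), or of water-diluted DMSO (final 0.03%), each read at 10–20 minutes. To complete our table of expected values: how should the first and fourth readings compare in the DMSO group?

Cumulative dosing assumes a preparation whose activity holds steady while concentration rises. That is readily achieved in muscle held at a stable agonist-induced tone, whereas these strips must generate their own rhythm. They have what is needed to do so: interstitial cells of Cajal and smooth muscle remain after the mucosa is removed, and their activity does not require nerve action potentials.

Rundown is the main concern, because the highest dose always comes last. The first and fourth readings are roughly an hour apart, and a loss of perhaps 20% or more over that interval would materially distort a dose-response curve. However, thin mouse colonic strips are easily oxygenated, have ample glucose here, and ordinarily contract for several hours in warm Krebs solution. Removing the mucosa also shortens the diffusion path. A drift of that size is unlikely in healthy strips.

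Drift in the other direction is possible if the response to tetrodotoxin is still developing at the first reading. Blocking tonic inhibitory input usually increases proximal colonic contractions, but the block develops within minutes, and the toxin remains in the bath. Most of that rise should therefore precede the first reading and be shared by all four.

The vehicle itself accumulates, but 0.03% DMSO is well below concentrations expected to relax smooth muscle appreciably, and the small volumes of water should barely dilute the bath.

The table should show the first and fourth DMSO readings as approximately equal, with a fourth-to-first ratio near 1.0 and, as a rough allowance, 10–15% variation either way. Both will probably exceed 100% if normalized to the baseline before tetrodotoxin, and both should be near 100% if expressed against the tetrodotoxin plateau. A substantial progressive fall with benzbromarone or Ani9, against this flat vehicle series, can be attributed to the drug.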